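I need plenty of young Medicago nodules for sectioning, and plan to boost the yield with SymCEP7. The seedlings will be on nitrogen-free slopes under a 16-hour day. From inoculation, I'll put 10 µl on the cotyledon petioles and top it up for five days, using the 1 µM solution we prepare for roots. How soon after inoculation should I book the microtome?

The usual threat to a nodule harvest is suppression by nitrate, but your medium contains none. I'm more concerned that you are changing where a treatment goes while keeping its strength. A solution strong enough to work through a poorly permeable layer can be excessive once that layer is out of the way.

The endodermis keeps most root-applied SymCEP7 out of the vessels, whereas your droplets probably have much easier access to its shoot receptor. At your dose nodulation is reduced and delayed, for reasons nobody knows, so your booking would find you with less material than if you had used water.

Dilute a hundredfold, to 10 nM, and do it accurately. Petiole treatment helps from 10 pM to 10 nM, but the benefit is gone at 100 nM and reversed at 1 µM. Keep starting at inoculation: the 48-hour pretreatment is needed only for roots, though slipping a day appears to lose the gain. Book provisionally for day 14, and use earlier counts on a pilot batch to find when nodules reach the stage you want.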